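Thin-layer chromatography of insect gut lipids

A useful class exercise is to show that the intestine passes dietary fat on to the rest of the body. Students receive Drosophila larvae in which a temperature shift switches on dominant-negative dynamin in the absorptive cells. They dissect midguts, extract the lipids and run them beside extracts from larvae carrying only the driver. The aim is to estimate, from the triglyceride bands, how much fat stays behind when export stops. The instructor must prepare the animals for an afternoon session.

A triglyceride band records the balance of supply and removal up to the moment of dissection, and dynamin inhibition tips that balance towards storage for only a short time. Droplets appear in excess within 3 hours and are abundant at 6, but much of the store is gone by 24. A later failure of uptake is a possible, unproven cause. Larvae warmed the previous day may therefore give a band no stronger than the control.

Start induction on the morning of the class. Move larvae reared at 18°C onto food already at 29°C, timing each group's vials so that dissection falls 6 hours later. Warm the controls in the same way. Express triglyceride relative to polar lipid, and confirm loading by staining a few siblings with Nile red.

Because this window is known only from qualitative images of second instars, rehearse with the class's own larvae and food. Stain at 0, 3, 6, 9, 12 and 24 hours, and adopt the first time that resembles lipophorin knockdown. If the class sees few droplets, try a shorter induction first.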